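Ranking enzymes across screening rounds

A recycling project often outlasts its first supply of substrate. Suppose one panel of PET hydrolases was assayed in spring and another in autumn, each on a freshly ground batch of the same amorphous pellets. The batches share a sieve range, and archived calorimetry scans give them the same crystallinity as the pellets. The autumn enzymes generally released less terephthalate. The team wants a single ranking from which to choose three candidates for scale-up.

A pooled ranking assumes that both powders were equally digestible, which equal crystallinity cannot establish. Grinding can leave PET noncrystalline while changing it from mobile to rigid, and good enzymes look weaker on the rigid form.

Reopen the first-heating scans, provided heat capacity was calibrated. At the glass-transition midpoint, measure the distance in W/g between the extrapolated lower and upper baselines, keeping clear of peaks. Dividing by the scan rate in K/s gives ΔCp, to which only mobile material contributes. The mobile fraction is ΔCp divided by 0.405 J/(g·K). Crystallinity is the melting enthalpy minus the magnitude of the cold-crystallization enthalpy, all divided by 140 J/g. Subtract both fractions from one to obtain the rigid fraction.

Pool the rounds only if each powder matches the pellets in all three fractions within uncertainty. Otherwise, retest the leaders from both rounds together on one cold-milled batch that passes.

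Do not rescale yields by the mobile fraction, because it is not a ceiling on conversion. Calorimetry can also miss surface changes, so run one common enzyme on both powders.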